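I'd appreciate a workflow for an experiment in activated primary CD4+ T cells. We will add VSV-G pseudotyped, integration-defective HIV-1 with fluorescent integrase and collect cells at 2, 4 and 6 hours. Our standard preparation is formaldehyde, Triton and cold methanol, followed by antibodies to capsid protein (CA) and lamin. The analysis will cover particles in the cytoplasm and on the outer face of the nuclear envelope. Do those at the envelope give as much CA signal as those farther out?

Your standard preparation will answer that. Activated T cells do need a pulse of the drug PF74 on top of methanol when the target is CA inside the nucleus, where it is shielded from antibodies. All the particles you will measure lie outside the nucleus. They stain well without PF74, and the drug leaves their staining unchanged, so there is no reason to add it.

1. Shortly before each collection time, let the cells attach to coated glass. Include uninfected cells from the same donor for background.
2. Fix at 2, 4 or 6 hours, allowing 15 minutes in 4% formaldehyde.
3. Rinse, and give the samples 10 minutes in 0.5% Triton X-100, then 10 minutes in ice-cold methanol.
4. Wash and block. Stain all time points together with the same CA and lamin antibody mixture, followed by secondaries.
5. Image entire cells as confocal stacks, avoiding saturation and holding laser power and gain constant. Capture some glass-bound virions as well.
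6. Detect particles in three dimensions using the integrase signal. Picking them by CA would exclude the dimmest and could hide a difference.
7. Use the lamin outline to assign particles to the cytoplasm or the envelope, with a distance rule chosen beforehand. Leave out any on the nuclear side of the lamina.
8. Subtract local background from each CA value and divide by the mean of the glass-bound virions.
9. Summarize both groups for each donor and time point, and compare them within donors, treating the donor as the replicate.

Word the conclusion in terms of CA signal on cytoplasmic and envelope-associated particles, since those are the populations you are sampling. Go ahead with formaldehyde, Triton and methanol, without PF74.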